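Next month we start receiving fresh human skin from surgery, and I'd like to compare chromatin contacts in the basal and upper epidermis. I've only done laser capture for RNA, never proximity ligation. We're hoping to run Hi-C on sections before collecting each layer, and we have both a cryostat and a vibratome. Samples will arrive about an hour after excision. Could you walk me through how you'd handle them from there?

I'd fix on arrival, freeze and use the cryostat. The basal layer is one cell thick and undulates, so thick vibratome sections would mix your populations. An hour in transit is fine if the skin travels cold on saline-moistened gauze. Handle it as potentially infectious, and pilot these starting conditions:

- Trim off the fat and most of the dermis, and cut strips 1 to 2 mm wide. Fix in 2% methanol-free formaldehyde for 20 to 30 minutes at room temperature, quench with 0.2 M glycine and wash.
- Cryoprotect in 15% then 30% sucrose at 4°C overnight. Embed on edge in OCT, freeze and store at minus 80°C.
- Cut 8 to 10 µm sections onto polylysine-coated membrane slides, keeping a neighbor for keratin 14 and keratin 10 staining. Resist going thicker for strength or yield, since restriction digestion can be poor above about 10 µm.
- Wash out the OCT and fit a sealed chamber. Permeabilize in cold 0.2% Igepal for 20 minutes, treat with 0.1 to 0.3% SDS at 62°C for 10 minutes, and quench with 1% Triton.
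- Digest overnight at 37°C with DpnII at about 1 U/µl, wash, fill in with biotin-dATP for two hours at 37°C, and ligate for eight hours at 25°C.
- Stain lightly with cresyl violet, dehydrate and capture the basal row and upper living layers, leaving a gap between them. Avoid follicles, dermal papillae and the anuclear stratum corneum.
- Digest with proteinase K, reverse crosslinks overnight at 65°C, then purify, shear and make a low-input library on streptavidin beads.

Aim for 5,000 to 10,000 nuclear profiles per layer per donor, which should be ample for compartment comparisons. Fine loop mapping needs much more. Unlike with RNA, speed matters little, but sections must stay wet throughout the enzyme steps.

Section loss is the likeliest problem, so rehearse without enzymes first. Then confirm on whole sections that DNA shortens after digestion and lengthens after ligation. Try a few thicknesses with DpnII itself, as the limit may differ for mounted skin. If even thin sections digest poorly, work up toward 1.2% SDS at 65°C for an hour, checking that they stay attached. If sections keep lifting, capture the layers first and run low-input Hi-C in tubes.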